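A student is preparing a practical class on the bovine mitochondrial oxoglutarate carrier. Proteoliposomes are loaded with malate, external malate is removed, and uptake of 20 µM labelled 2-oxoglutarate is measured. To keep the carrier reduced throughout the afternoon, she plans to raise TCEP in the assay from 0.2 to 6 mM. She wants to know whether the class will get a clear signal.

**1. What could the revised recipe do to the signal, and why?**

It could reduce uptake almost to the blank. The carrier recognises dicarboxylates, and TCEP is a flexible tricarboxylate, here in 300-fold excess. Being larger than oxoglutarate does not make it inert, because part of a molecule can bind while the remainder stays in solvent. An additive sharing the substrate's binding groups should be presumed inhibitory at millimolar levels until checked.

**2. What should she do before the class?**

She should compare initial rates at 0, 0.2, 0.5 and 6 mM TCEP, subtracting protein-free blanks and equalising pH, sodium and potassium. Susceptibility cannot be assumed to transfer between transporter families, so this titration decides the recipe. Meanwhile, she should keep the lower dose.

**3. If uptake falls, how can she tell why?**

She should try 6 mM β-mercaptoethanol. Normal uptake would argue against a redox effect and give her a substitute. Recovery with extra oxoglutarate, at verified pH, would support competition for the substrate site.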